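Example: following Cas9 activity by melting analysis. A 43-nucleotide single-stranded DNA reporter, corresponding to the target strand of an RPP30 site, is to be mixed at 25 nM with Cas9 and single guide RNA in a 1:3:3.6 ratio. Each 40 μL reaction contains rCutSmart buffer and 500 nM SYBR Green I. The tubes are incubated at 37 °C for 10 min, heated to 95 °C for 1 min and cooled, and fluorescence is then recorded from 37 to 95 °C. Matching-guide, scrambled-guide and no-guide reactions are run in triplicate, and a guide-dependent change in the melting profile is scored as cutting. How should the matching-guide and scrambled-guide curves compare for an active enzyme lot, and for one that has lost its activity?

The matching-guide curve should differ from the scrambled-guide curve with both lots, so this scoring rule would call even dead enzyme active.

The reporter is the target strand, which makes it complementary to the guide's spacer, and it has no DNA partner to compete for pairing. The guide is present at 90 nM against 25 nM reporter. Heating to 95 °C denatures Cas9 and releases the nucleic acids, and on cooling the guide can anneal to essentially all the reporter, forming an RNA–DNA hybrid of about 20 base pairs. SYBR Green I is less bright on hybrids than on double-stranded DNA, but it still reports their melting. The matching guide therefore adds a transition without any cutting. The scrambled-guide and no-guide reactions cannot form this hybrid and will show only background from folded RNA or reporter.

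Active Cas9 can cut a single-stranded target, but cleavage leaves about 17 bases of the paired region on one fragment, which still binds the guide. The active lot may thus give a transition a few degrees lower than the inactive lot, but both will differ from the scrambled control.

The necessary comparison is matching guide with catalytically dead Cas9 or no enzyme, alongside synthetic cleavage fragments to show where the product melts. Only a shift from the intact hybrid towards that product should count as cutting, and a denaturing gel can confirm the assignment.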